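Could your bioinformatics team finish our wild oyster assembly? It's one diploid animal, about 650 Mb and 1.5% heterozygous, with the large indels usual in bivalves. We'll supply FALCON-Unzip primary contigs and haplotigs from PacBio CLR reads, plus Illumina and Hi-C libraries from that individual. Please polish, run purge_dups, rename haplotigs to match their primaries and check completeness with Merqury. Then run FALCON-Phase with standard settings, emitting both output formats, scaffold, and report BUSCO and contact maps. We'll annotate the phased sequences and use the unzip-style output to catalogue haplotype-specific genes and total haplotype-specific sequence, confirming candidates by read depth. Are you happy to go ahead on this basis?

Using one animal for every library removes the worry of mismatched genotypes, and polishing addresses the CLR errors that would otherwise disrupt gene models. At 1.5% heterozygosity, some alternate sequence will be misfiled as primary, but purge_dups and the renaming are there to deal with that. What concerns me is whether the haplotigs coming out of FALCON-Phase are the same collection that went in.

FALCON-Phase aligns haplotigs to their primaries to define paired phase blocks, filtering out those it cannot place cleanly, including ambiguous or nested placements. Both output formats are built from the retained blocks. The unzip-style files therefore resemble the original primaries and haplotigs without necessarily containing all their sequence, and a matching name doesn't guarantee placement.

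That loss is unlikely to be random. A haplotig resembling its primary places easily, while one dominated by a large insertion or rearrangement is more likely to fail. In an oyster, those are the very haplotigs likely to carry haplotype-specific genes. I can't say how much would go, but it would risk pulling both your gene count and your sequence total downwards.

Your checks could all pass regardless. Merqury comes before the step in question. BUSCO looks at conserved genes, which will mostly survive on the primaries, and contact maps assess the arrangement of what remains. Read depth can reject a false candidate, but cannot recover a gene that never reached the candidate list. None of this undermines the phased scaffolds as an annotation reference, though it does matter for a complete inventory.

We're happy to go ahead with one addition: we'll reconcile the haplotigs entering and leaving FALCON-Phase, by placement records and k-mer content, before you start cataloguing. If the loss of unique sequence is negligible, use the unzip-style output as planned. Otherwise, we'll supply the omitted sequence as an unphased set, for you to annotate and include in the catalogue and total under the same read-depth confirmation, counting any overlap only once.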